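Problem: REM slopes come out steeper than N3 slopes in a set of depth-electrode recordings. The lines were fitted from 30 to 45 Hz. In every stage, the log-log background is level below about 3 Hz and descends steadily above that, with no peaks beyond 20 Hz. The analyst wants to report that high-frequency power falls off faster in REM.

Keep the straight-line fits. They mislead when a spectral bend lies within or near the fitted band, as in 1–45 Hz intracranial fits, where a shifting bend changes the slope even with a constant exponent. Here the band begins about ten times above the bend, which therefore has little influence. Regress log power on log frequency over 30–45 Hz, average the slopes within each patient and stage, and test the paired differences. Report the result as applying to that band.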